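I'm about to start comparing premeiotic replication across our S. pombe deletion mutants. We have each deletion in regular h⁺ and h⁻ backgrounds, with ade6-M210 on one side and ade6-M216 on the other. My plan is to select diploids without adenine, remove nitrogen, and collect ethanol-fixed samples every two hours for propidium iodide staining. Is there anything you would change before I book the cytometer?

Rebuild the diploids from mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one allele and hphMX to the other, and select for both. H1Δ17 stops mating-type switching. Your present cross would yield some cells expressing a single type, which can pass for replication mutants at 2C, and some that mate and register as extra DNA. Switching is the probable explanation, and nobody has a firm figure for the fraction affected.

Use prototrophs, with your deletion under a third marker on both sides. After a day on malt extract, streak to yeast extract plates with both antibiotics. Take young colonies into minimal sporulation medium with nitrogen, omitting amino acids. Grow overnight from OD600 0.025 to 0.3–0.5, give three nitrogen-free washes, and resuspend at 0.5.

Build in map3 and mam1 promoter reporters of different colors so you can see whether individual cells express both types. Add mei3Δ as your nonreplicating control and mei4Δ as your replicating, sporeless one. Finally, gate away aggregates and look at the cells, because 4C alone doesn't prove meiosis.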